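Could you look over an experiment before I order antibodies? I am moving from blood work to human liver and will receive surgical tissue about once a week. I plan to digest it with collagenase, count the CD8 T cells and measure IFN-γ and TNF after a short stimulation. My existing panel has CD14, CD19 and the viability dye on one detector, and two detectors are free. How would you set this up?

The standard approach dumps CD14 to remove monocytes, but in liver it also discards real CD8 T cells. They seem to pick up CD14 from myeloid cells, and they are among the best cytokine producers. Expect a loss approaching one cell in ten, occasionally nearer one in two. With CD14 on your viability detector, you could never separate them from dead cells afterwards.

**Change the panel.** This matters most. Put CD14 alone on whichever free detector receives less spillover spread. Leave CD19 in the dump, adding CD66b if you wish. Avoid dumping HLA-DR, CD36, TLR2 or TLR4, since the same T cells display them.

**Stain some cells immediately.** Culture with myeloid cells or bacterial products can inflate the CD14-positive fraction. Use Fc block and, if available, an Fc-silenced recombinant antibody. Prepare a control lacking only CD14.

**Look at CD14 last.** Take lymphocytes by scatter, tight singlets, then live, CD45-positive, dump-negative, CD3-positive and CD8-positive cells. Use your other detector to exclude CD4, and keep T cells bearing CD56. Scatter and CD3 will deal with monocytes. Then draw the CD14 boundary from your control.

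**Confirm single cells.** In a validation tube, compare size, CD45 and T-cell receptor staining between subsets. They should match, and paired blood should be almost negative. Imaging cytometry helps, whereas missing CD14 RNA does not rule out acquired protein.

**Report everything.** Give total and subset results, stimulated and unstimulated. With CD14-positive fraction f, and response rates p in that subset and q in the rest, the total is fp + (1 − f)q. Your old panel would understate it by f(p − q).

Some labs find far fewer of these cells, for reasons that remain untested. Establish f in your own donors, noting age, digestion method and any freezing.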